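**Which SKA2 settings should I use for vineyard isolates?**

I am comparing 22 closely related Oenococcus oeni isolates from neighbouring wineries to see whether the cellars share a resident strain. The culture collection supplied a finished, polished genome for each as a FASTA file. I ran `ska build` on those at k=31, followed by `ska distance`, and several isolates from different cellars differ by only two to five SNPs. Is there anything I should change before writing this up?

**Best answer**

The usual approach is to build with defaults, and its weak point is shallow raw reads. With FASTQ input, SKA2 drops k-mers observed fewer than five times. Around 20×, that can remove more than half the SNPs in an alignment and make separate strains look alike. People in that position should inspect the counts with `ska cov` and rebuild with a suitable `--min-count`, often 3.

Your inputs, though, are finished genomes in FASTA format. Count filtering does not apply to assemblies, so it cannot have shrunk your distances, and there is no read histogram to fit. Your commands are fine as they stand.

As routine housekeeping, use `ska nk` to confirm that each split k-mer total is near the genome length. Then report the software version, k and input type. Mention that SNPs in repeats, or within (k−1)/2 bases of another variant, can be missed, which means 15 bases for you. You can describe those isolates as very closely related, consistent with a strain shared between cellars.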